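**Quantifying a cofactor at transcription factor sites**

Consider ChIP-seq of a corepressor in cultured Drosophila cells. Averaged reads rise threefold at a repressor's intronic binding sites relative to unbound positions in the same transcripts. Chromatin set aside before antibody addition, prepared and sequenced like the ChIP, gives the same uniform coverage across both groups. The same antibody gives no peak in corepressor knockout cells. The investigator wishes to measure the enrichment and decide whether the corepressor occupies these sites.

A modest peak at another protein's binding sites can be misleading when those sites shed extra DNA into the starting extract. In that circumstance the input has a peak of its own, sometimes two- to threefold, and the meaningful comparison is ChIP reads per input read.

In this example, the starting chromatin covers bound and unbound positions uniformly. It has neither a bump for the ChIP to inherit nor a dip that could inflate a ratio. Dividing by it would change nothing apart from adding sampling noise, so the conventional analysis of ChIP counts is sound.

Begin by removing duplicates from each replicate. After checking that the replicates agree, pool them and represent every read by its midpoint. Retain one unbound control for each binding site, located in the same transcript and equally distant from the corresponding splice site.

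Next, align the windows on their centers, divide them into bins, and add the reads across sites. Display the bound and unbound profiles on common axes. With equal numbers of equally wide windows, fold enrichment is simply Ct/Cc, the central ChIP count at test sites divided by that at controls. Both counts come from the same libraries, so no adjustment for depth is required.

Assess the difference with a paired permutation test, randomly exchanging the bound and unbound labels within pairs and recalculating the ratio many times. To establish that the signal is localized, compare the central window with two flanking windows of the same total width. Inspect an established target as a positive control.

The remaining question is specificity, since immunoprecipitation can favor some active regions even without the target protein. The absence of a peak in knockout cells answers it. The investigator can report approximately threefold enrichment and conclude that the corepressor occupies this class of sites, though not necessarily every member.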